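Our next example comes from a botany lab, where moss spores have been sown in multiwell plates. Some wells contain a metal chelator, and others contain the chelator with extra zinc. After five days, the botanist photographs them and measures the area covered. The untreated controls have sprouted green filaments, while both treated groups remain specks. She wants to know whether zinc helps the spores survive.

Move every group into plain medium, keeping the spores, and measure again about four days later, or longer for a slow moss. Why? Dead spores and arrested spores are similarly tiny, so today's photographs could miss protection completely. On both dates, subtract coverage with chelator alone from coverage with chelator plus zinc. Handle those groups identically, because spores may recover without help. If zinc pulls ahead only after the change, it preserved their ability to recover. We cannot assume that moss responds this way, and the second measurement is how you check.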